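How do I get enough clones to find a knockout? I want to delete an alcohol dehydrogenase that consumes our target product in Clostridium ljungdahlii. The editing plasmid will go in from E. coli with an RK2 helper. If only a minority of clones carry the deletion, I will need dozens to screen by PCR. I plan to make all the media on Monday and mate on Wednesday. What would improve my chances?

Pour the mating plates about two weeks early, and spread only about 100 µL of concentrated cells on each. Every clone you screen must first receive the plasmid, and that typically happens to just a few recipients per million. Monday's agar will still be fresh on Wednesday, and in these matings fresh agar gives fewer transconjugants even when the cells are concentrated. Extra liquid costs you more.

Use rich, antibiotic-free plates that are well dried and anaerobic. A workable scale is 40 mL of recipient at OD600 0.2–0.3, plus 40 mL of donor and 10 mL of helper, both at OD600 0.2–0.5. Wash the E. coli, take them up in 100–200 µL of anaerobic medium, and mix with the recipient pellet in its leftover liquid. Spread, incubate anaerobically for 12–20 hours at 37 °C, then harvest for selection and PCR.

If Wednesday is fixed, keeping new plates unsealed and inverted at 37 °C for one to two days seems to help, though it may not equal ageing. Since you need dozens of clones, I would move the mating back.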